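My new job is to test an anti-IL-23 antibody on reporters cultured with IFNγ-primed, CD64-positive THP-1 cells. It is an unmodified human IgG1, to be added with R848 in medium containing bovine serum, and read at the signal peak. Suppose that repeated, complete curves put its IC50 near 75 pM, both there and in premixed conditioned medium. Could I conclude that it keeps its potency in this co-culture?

I would be comparing a target bound in advance with one secreted continuously beside its receptor. The second seems harder to neutralize, so should I distrust such close agreement?

The roughly tenfold rise in IC50 appears when the Fc is silenced, probably because the antibody can no longer sit on the producers' CD64. Mine has an intact IgG1 Fc, with CD64 available and no human serum IgG competing for it. Those are just the conditions in which potency should stay near baseline.

I could take the agreement at face value, and would report that this antibody retains its potency in this assay.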